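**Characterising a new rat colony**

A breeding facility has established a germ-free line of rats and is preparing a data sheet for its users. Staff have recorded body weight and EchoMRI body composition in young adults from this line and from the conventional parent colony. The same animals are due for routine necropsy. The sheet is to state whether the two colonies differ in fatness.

The comparison should rest on dissected fat. Germ-free rodents have greatly enlarged caeca, whose contents EchoMRI can inconsistently register as fat, making even absolute readings doubtful. Adjusting body weight cannot repair them, and rescanning after caecal removal can inflate conventional values.

One technician should take out the caecum and pass on the coded carcass. Another excises and weighs the visceral, inguinal and interscapular brown depots to set boundaries. Compare each between colonies.

This caution is extrapolated from mice. To test it in rats, plot scanned against dissected fat for each colony.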